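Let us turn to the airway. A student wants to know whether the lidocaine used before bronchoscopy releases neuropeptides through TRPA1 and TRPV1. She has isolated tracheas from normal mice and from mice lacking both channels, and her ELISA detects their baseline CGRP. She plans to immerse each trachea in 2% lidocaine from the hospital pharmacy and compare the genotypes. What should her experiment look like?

Two per cent lidocaine hydrochloride is about 74 mM, and that number should stop you. In mouse sciatic nerve, the channels account for virtually all release at 10 mM, and removing either leaves less than a tenth. Yet by 30 mM, the normal response has dropped and another mechanism has emerged, which needs neither channel and relies partly on calcium stored inside the cell. The genotype gap closes. That concentration can also kill cultured sensory neurons. If her tracheas matched at 74 mM, she might wrongly conclude that lidocaine never acts through these channels.

So have her start at 10 mM in gassed physiological buffer with 1.5 mM calcium, at pH 7.4. She should wash the tissue, collect two five-minute baselines, stimulate once for five minutes, and subtract the second baseline. Then she compares genotypes with a Mann–Whitney test.

We cannot assume that trachea shares the nerve's concentration range, so her knockouts must confirm channel dependence. She can examine clinical strength in separate tissue, remembering that equal release there would not exclude a channel contribution.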